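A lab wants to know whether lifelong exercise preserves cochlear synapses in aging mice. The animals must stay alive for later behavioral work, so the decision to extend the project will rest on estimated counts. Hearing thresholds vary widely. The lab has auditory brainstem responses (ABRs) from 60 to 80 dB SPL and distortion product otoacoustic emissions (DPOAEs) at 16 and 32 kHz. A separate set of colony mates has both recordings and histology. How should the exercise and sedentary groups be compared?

**1. Which recording should the estimates rest on?**

Start with ABR wave 1 amplitude at 60 dB SPL. The tempting choice is 80, because loud tones lessen the influence of outer hair cells. For broad, age-related loss, however, 60 predicts counts better even when thresholds differ. Expect errors near two synapses per inner hair cell, and about half a synapse more at 80, which could blur a modest exercise benefit. Confirm that the poorest ears give a measurable wave, and collect more averages before turning up the sound. Assess 70 and 80 individually, since growth slopes bring no improvement.

**2. How do amplitudes become counts?**

In the colony mates, fit synapses = b0 + b1 × amplitude + b2 × DPOAE, matching frequencies. DPOAE is either emission threshold or level at L2 = 40 dB SPL, and is optional for wave 1. Calculate root-mean-square error by repeated ten-fold cross-validation, keeping each mouse in one fold and choosing levels from training data alone. The model must beat intercept-only and DPOAE-only versions. Check residuals against threshold, frequency, and exposure history, then apply it to the living mice and compare groups.

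An envelope following response adds little. If you want one, use a 70 dB SPL tone with full-depth, 1000 Hz rectangular modulation and a 25% duty cycle. Take 20 log10 of the summed amplitudes at the first five modulation harmonics, without noise-floor normalization, and retain the DPOAE term.

**3. Would higher estimates prove that exercise protects synapses?**

They would not, because hair cell dysfunction and synapse loss tend to occur together. Confirm any benefit with terminal histology. Support for 60 dB SPL is also limited to one strain at two frequencies, so let your own validation settle the level. The calibration would not apply to fresh, focal noise lesions.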